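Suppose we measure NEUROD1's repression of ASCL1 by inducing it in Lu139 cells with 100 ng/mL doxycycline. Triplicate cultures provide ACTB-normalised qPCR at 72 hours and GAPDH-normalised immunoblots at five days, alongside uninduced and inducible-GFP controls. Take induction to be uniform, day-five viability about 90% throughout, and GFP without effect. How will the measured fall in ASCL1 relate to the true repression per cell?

Consider what one Lu139 cell goes through. Doxycycline enters, NEUROD1 accumulates over the first several hours to a day, and ASCL1 transcription falls. The existing ASCL1 message and protein turn over quickly compared with your sampling times, so by 72 hours, and certainly by day five, little remains from before induction. Its neighbours are doing the same thing.

The main way a bulk measurement could mislead is if the most repressed cells died or were overgrown, leaving you to measure those that escaped. Uniform induction leaves no substantial unresponsive population to take over, and viability of about 90% in every arm gives no sign of selective killing. Even if a tenth of the material came from wholly unrepressed cells, a true fall of 70% would read as 63%, which would not change the interpretation.

The cell might also change its size or cytoskeleton under NEUROD1, shifting ACTB or GAPDH in a way that GFP would not reveal. However, a reference would have to double to create an apparent halving of ASCL1. As a rough illustration, a 20% rise would only turn a true 50% remaining into 42%. Two unrelated references, measured by different methods, are unlikely to share a large shift, and you can check ACTB Ct values at equal RNA input and a total protein stain.

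Finally, is the cell still induced when you collect it? With doxycycline replenished at normal feeds it should be, and NEUROD1 on the day-five blot will show this. A few minutes of cold washing and pelleting is too short for ASCL1 to recover, and the controls receive the same handling.

The measured fall should therefore be a good approximation of the true average repression per cell, with no large bias in either direction. The qPCR gives the reduction in message at 72 hours and a blot within its linear range gives the reduction in protein at five days, so the two percentages need not match exactly.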